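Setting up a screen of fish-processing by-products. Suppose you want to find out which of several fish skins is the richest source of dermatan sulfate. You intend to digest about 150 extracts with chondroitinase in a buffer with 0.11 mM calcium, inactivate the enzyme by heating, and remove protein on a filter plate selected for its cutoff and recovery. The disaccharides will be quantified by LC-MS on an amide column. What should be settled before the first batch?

Peaks that merge as batches accumulate are the main fault to prevent. An amide column receiving calcium-containing digests loses resolution relatively quickly when EDTA is omitted and keeps it when EDTA is included. The basis is working experience, without a side-by-side trial. EDTA therefore belongs in the sample even though heating already inactivates the chondroitinase.

Polymer background is the second fault, and cutoff and recovery figures do not predict it. Polyethersulfone and polypropylene plates leach PEG-like polymers heavily into water/acetonitrile. These appear as clusters spaced 44 Da apart and can weaken ionization. Whether prerinsing or a purely aqueous load avoids this is unsettled, so use cellulose, which runs clean.

Prepare every skin digest as follows. When digestion ends, bring it to 2.5 mM EDTA. Hold it at 95 °C for 10 minutes, then centrifuge at 3364 × g for 5 minutes. Repeat that spin to drive the supernatant through a 30 kDa cellulose plate (Millipore MSUN03010). Dilute the filtrate 1:1 with acetonitrile in a glass vial and inject.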